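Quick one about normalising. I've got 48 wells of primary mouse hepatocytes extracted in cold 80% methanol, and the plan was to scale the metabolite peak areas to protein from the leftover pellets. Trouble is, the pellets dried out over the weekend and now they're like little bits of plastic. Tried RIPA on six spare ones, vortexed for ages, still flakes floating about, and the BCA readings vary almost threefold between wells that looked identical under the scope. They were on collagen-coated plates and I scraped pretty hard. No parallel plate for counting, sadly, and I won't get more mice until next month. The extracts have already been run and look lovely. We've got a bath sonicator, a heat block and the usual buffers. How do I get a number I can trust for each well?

Dissolve the pellets in hot sodium hydroxide. RIPA rarely redissolves dried, methanol-precipitated protein, so those flakes probably explain your scatter, and the protein should still be measurable.

Try it on spares first. Add 200 µL of 0.2 M NaOH, soak for 15 minutes, sonicate for 10, then heat at 95°C for 20 minutes with the caps secured. Vortex and repeat if flakes remain, going up to 1 M for stubborn pellets. Once you have a method, treat all 48 identically. Spin briefly, dilute to 0.1 M NaOH or less and run the BCA in triplicate, with BSA standards given the same alkali and heat. Two dilutions of a few samples should give the same answer, and matching wells should agree within roughly 15%.

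If dissolved pellets still disagree, suspect uneven pellet recovery or scraped collagen. A thin coating usually adds little beside confluent hepatocytes, but a gel or overlay can add a lot. Scrape and process a few coated, cell-free wells to see how much.

Your fallback is already in the data. Apply probabilistic quotient normalisation using well-detected metabolites, and plot those factors against protein. Agreement supports both. If only protein scatters, use the quotient factors, provided your treatment doesn't shift most metabolites in one direction. With wells that looked identical, a noisy protein correction is worse than none.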